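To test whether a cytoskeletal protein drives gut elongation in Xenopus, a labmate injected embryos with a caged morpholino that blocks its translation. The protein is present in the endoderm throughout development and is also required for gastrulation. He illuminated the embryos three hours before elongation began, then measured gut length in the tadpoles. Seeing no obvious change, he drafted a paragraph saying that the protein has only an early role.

Illuminating just before the event is the natural first choice, but it leaves previously made protein in place. Clearing that pool can require almost a day, so his conclusion is premature.

He should uncage about 22 hours before elongation starts and bracket that time, keeping the latest exposure that gives a clear effect while sparing earlier development. That figure is a tentative one borrowed from zebrafish, and turnover varies with protein and temperature. Normal gut length becomes informative only once staining shows that the protein was depleted when elongation began.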